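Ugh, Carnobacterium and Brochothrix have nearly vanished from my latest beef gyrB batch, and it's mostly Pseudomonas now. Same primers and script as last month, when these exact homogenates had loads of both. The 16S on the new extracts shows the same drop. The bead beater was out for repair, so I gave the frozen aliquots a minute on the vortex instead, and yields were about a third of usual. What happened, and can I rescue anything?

The vortex almost certainly failed to break open your Gram-positives. Carnobacterium and Brochothrix have tough walls, while Pseudomonas lyses easily, so its DNA took over. The low yield fits, and the same drop in 16S points to the extracts rather than the gyrB primers or script. Freezing may kill cells, but it would not normally make their DNA disappear like this.

You can rescue the samples if you have any homogenate left. Keep it frozen until you can borrow a bead beater or yours returns, then repeat last month's protocol exactly, which gives the best comparability. If you kept the bead tubes or debris pellets, beat and extract those too, as the intact cells may still be there. That would recover the missing taxa, though not trustworthy proportions.

If you cannot wait, use 0.1 mm beads in a horizontal vortex adapter at full speed for 10 to 15 minutes. Alternatively, treat pelleted cells with 20 mg/mL lysozyme for 30 to 60 minutes at 37 °C, ideally with mutanolysin, before proteinase K and your usual purification. Either method has its own bias, so use it for every sample you want to compare, and include a blank and a whole-cell mock community.

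Try two or three samples before committing the rest. Yields should return to roughly normal, and qPCR for either genus, run beside last month's DNA and the vortexed extracts, will confirm recovery without another sequencing run. If yield recovers but those genera do not, check the aliquot labels and whether they thawed long enough for Pseudomonas to grow.

Resequencing the current extracts will not help, and I would not apply a correction factor, because the loss will vary between samples. They still show which taxa were detected and can support comparisons within Pseudomonas. If no material remains, use last month's profiles for these homogenates and leave this batch out of the community abundance analysis.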